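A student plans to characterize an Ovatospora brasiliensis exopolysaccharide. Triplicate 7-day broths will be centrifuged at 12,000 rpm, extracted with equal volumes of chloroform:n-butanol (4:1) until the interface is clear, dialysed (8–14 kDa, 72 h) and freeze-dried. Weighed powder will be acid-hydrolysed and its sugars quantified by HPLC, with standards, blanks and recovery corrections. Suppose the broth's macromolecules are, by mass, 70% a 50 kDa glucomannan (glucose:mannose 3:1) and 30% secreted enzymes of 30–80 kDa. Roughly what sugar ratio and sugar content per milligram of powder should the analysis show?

Centrifugation removes mycelium while leaving a soluble 50 kDa glucomannan in the supernatant. Chloroform:butanol denatures proteins at the interface but neither dissolves nor cleaves the polysaccharide. Dialysis then removes salts, residual solvent and free medium sugars.

The main concern is surviving protein, since the membrane also retains 30–80 kDa enzymes. With no removal, the powder would be 70% polysaccharide. Removing 80% of the protein gives 70/76, or 92%, and removing 90% gives 96%. A single extraction is inefficient, but repeating it until the interface clears should remove most protein. Some heavily glycosylated enzymes may persist, although a 5% residue carrying one-fifth mannose would only shift the ratio to about 2.9:1.

The dialysis tubing also deserves thought, because it is usually cellulose and this fungal family can secrete cellulases. To distort the result, enough enzyme would have to survive repeated denaturation to breach the bag or shed substantial glucan. Nothing indicates a cellulase-rich broth, and glucose or cellobiose from slight attack would dialyse away, so a material effect is unlikely.

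The analysis should show glucose:mannose close to 3:1 and, as a rough estimate, 0.9 mg of polysaccharide per milligram of dry powder, with residual protein and moisture making up most of the balance. The recovery corrections cover hydrolysis losses. Because hydrolysis adds water, the free sugars will total about 1.0 mg per milligram, and should be multiplied by 0.90 to report polymer content.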